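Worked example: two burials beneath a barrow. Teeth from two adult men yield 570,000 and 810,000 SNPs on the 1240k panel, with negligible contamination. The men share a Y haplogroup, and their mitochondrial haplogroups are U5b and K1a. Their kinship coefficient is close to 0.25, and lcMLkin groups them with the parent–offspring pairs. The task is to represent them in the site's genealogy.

Accept the classification and draw father and son in successive generations. Chromosome-level confirmation matters when both kinds of first-degree relationship remain possible, since an inflated estimate of k0, the fraction sharing no allele by descent, can make parent and child resemble siblings. Here the men have different maternal lineages and cannot be full brothers, so the markers and the program agree. No further test of relationship type is required. Use other relatives to decide which man is the father, leaving this open if none is informative, as adult age at death does not show it.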